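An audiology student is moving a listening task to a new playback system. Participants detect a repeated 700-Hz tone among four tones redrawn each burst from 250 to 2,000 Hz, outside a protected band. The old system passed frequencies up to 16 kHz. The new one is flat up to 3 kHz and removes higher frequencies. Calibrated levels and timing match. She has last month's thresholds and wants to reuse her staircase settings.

1. What is the usual forecast, and when does it fail?

It is 10 log10(old width / new width), using octaves outside the protected band. It ignores lost segregation, which can bring the rise to roughly 20 dB when sparse, random broadband tones become confined to three octaves around the signal.

2. Does that happen here?

No. Her tones already stopped at 2,000 Hz, so the new system removes none of them.

3. How should she proceed?

The widths are equal, giving 0 dB. She should keep her settings and test as usual.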